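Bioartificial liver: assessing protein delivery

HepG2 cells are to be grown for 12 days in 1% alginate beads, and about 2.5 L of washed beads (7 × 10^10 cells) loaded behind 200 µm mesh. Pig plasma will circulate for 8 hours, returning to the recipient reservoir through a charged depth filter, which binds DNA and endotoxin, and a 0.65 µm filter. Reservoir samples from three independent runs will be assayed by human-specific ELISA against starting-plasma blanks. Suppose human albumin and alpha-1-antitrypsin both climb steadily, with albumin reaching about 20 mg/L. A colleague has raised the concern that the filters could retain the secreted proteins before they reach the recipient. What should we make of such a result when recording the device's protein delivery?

The filters could adsorb some protein, but the reservoir lies downstream of them, so whatever is measured there has already passed through. Both proteins are far smaller than 0.65 µm, and pig plasma proteins, at tens of grams per litre, should occupy most nonspecific binding sites. Any retention would only make delivery an underestimate of secretion. The human-specific assays and starting-plasma blanks identify the rising signal as protein from the HepG2 beads.

Record that the device delivers human albumin and alpha-1-antitrypsin to the recipient reservoir with both filters in place. Albumin reaches about 20 mg/L over 8 hours, or about 20 mg of net delivery for each litre of reservoir plasma.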